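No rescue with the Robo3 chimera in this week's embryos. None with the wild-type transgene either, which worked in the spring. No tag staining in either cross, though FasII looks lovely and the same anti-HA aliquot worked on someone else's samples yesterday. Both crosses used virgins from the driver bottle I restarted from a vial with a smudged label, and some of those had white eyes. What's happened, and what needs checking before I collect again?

Most likely the restarted bottle is the wrong stock or a contaminated one, so your embryos had no GAL4. That would explain why both transgenes lost rescue and HA staining together. Most GAL4 insertions carry mini-white, so truly white-eyed females shouldn't carry the driver, assuming yours is marked that way. Good FasII staining and the working anti-HA make a staining failure unlikely. This week's result says nothing about your chimera yet.

Before collecting again, I'd do the following:

- Set that bottle aside and get the driver from a clearly labeled backup, a labmate or the stock center. Don't just pick out the red-eyed flies, since they could carry any marked insertion.
- Compare eye color and balancers with the recorded genotype. If the driver stock also carries your robo3 allele, confirm that by PCR or complementation, because it may have gone too. A replacement driver alone would need crossing back into that background.
- Cross the replacement and the suspect stock to UAS-GFP or UAS-lacZ and examine the embryos. The expected pattern from the replacement alone settles it within a few days.
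- Cross the replacement to your wild-type transgene and stain a small collection for HA, including a known HA-positive embryo sample if you can.

If the reporter works but HA is still absent, check the UAS stocks by PCR, confirm that the females were virgins, and compare your fixation with the spring protocol. If there is no clean driver stock anywhere, cross several colored-eye males individually to a balancer stock, then test each line with the reporter and for the mutant allele.

To save time, set up both rescue crosses with the replacement while the checks run, and score the chimera once wild type expresses and rescues again. Use marked balancers to identify the mutant embryos, keep a second copy of the verified driver, and warn anyone else who took flies from that bottle.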